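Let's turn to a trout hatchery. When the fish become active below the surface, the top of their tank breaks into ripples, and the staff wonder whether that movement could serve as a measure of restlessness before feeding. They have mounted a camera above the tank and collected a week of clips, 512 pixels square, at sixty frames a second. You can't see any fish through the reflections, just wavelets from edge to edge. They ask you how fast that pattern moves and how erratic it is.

You can do this with Kanade-Lucas-Tomasi tracking, which follows image patches from frame to frame. How big should a patch be? Your instinct says tiny, because the surface keeps bending. But imagine looking through a tiny hole at one wavelet. A moment later it has changed shape, and its neighbor looks more like the original than it does. So the tracker hops across. That can happen even at the default width of 31 pixels, and the usual three pyramid levels let it hop farther. Variance and kurtosis go up, temporal correlation goes down, and you blame the trout.

So here is what matters most. Make the window about 129 by 129, so that many wavelets have to agree. Use one pyramid level, so that the search stays close. Then loosen the forward-backward check to about 8 pixels. If you insist that a point retrace its step to a quarter of a pixel, as you would for a solid, you may lose most of your tracks.

Next, pick minimum-eigenvalue features halfway through each interval and follow them 32 frames forward and 32 back, which catches more of the brief ones. Do that from many starting frames. Velocity is the next position minus the current one. To get fluctuations, subtract the mean of all the tracks in the clip, because centering each track separately manufactures negative correlation at long lags.

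These numbers were tuned by eye on limited footage, so try 31, 65 and 129 on a short clip. Watch the overlaid tracks, look for lone velocity spikes, and count the fraction that survive. Go smaller only if hops stay just as rare. Add a level only if the tracker can't keep up with real movement.

What does it cost you? It runs slower, you lose fine detail, and overlapping windows aren't independent. The surviving tracks also tend to understate variance and kurtosis. And tell the staff that you measured the moving image, since the water itself may travel differently.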